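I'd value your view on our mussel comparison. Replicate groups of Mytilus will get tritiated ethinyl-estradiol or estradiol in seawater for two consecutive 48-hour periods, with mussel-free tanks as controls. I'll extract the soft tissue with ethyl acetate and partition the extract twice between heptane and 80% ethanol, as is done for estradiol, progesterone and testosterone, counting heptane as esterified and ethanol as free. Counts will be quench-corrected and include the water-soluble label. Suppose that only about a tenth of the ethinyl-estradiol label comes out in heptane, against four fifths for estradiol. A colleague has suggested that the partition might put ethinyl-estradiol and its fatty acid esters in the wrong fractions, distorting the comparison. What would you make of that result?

Let's follow the label from the water into the mussel, where it can stay free, gain a fatty acid or become a polar conjugate such as a sulfate. Ethyl acetate recovers free steroid and esters well, while conjugates tend to stay behind or, if extracted, enter the ethanol. So our "free" fraction may include some polar metabolites. But we are counting the water-soluble label too, and there is no reason for extraction to lose ethinyl-estradiol esters selectively.

Now we reach your colleague's concern. The ethinyl group adds only two carbons and leaves both hydroxyls, so the free compound should favour 80% ethanol much as estradiol does. A long fatty acyl chain dominates the solubility of either steroid and sends it into heptane. To turn a true four fifths into a tenth, nearly nine tenths of those esters would have to stay in ethanol through two partitions, which is implausible. A little free steroid could carry into heptane, but that would make the true difference larger.

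Back in the animal, we have a good explanation. Estradiol is esterified mainly at its 17β-hydroxyl, and the ethinyl group makes that a hindered tertiary alcohol.

We should read the result as real: mussels esterify a much smaller share of ethinyl-estradiol, about 10% against 80% under these conditions. Partitioning labelled ethinyl-estradiol added to a blank tissue extract would show how much of that tenth is carry-over, but the comparison stands.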